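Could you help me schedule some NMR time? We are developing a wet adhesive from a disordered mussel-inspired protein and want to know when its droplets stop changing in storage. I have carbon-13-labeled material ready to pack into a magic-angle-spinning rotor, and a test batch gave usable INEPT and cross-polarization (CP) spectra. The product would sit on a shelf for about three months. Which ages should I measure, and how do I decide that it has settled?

Book the full three months, and judge each signal separately. Stopping when CP levels off could miss weeks of change, because INEPT can keep strengthening and sharpening after solid has built up. The likely reason is faster tumbling of protein that remains liquid inside a solid shell.

Collect both spectra straight after packing, repeatedly for two days, and then weekly. Some solid may be present within hours. Fit the early slopes independently, and let the INEPT curve dip and then climb.

At each visit, record integrals, linewidths, and the proton and carbon transverse relaxation times, T2H and T2C. Divide INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. A gain that disappears after this division needs no extra liquid protein to explain it.

Reports differ between laboratories, and your adhesive might harden throughout, so test the pattern yourself. Keep spare aliquots for microscopy and supernatant gels to catch dissolution or proteolysis. Call the material settled only when linewidths are steady and both integrals show no trend beyond roughly 10% session scatter.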